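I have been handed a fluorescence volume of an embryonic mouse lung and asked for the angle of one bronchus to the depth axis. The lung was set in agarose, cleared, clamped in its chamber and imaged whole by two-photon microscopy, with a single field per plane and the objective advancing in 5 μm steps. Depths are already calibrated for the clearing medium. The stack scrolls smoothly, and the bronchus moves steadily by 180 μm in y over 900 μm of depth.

The lung was imaged whole, one field at each depth, so these planes are purely optical sections. No blade passed over the block between them, and no mosaic had to be assembled.

That decides how I read the sideways movement. Had the volume been built by alternately imaging and slicing, I would hesitate over a steady 180 μm shift. Small offsets can add up to that much while the stack still looks smooth, probably because the knife keeps pushing one way, and stitching each plane separately can add more. I would then want spherical beads around the specimen to distinguish movement from anatomy.

Neither process took place here, and the specimen was held still. I have no reason to request another preparation, and I can measure directly.

I will mark the centre of the lumen in each plane, check that the segment is reasonably straight, and fit y against z. The figures I was given imply arctan(180/900), or about 11°, in the y–z plane. I will do the same for x and send back both angles with their fitting uncertainties.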